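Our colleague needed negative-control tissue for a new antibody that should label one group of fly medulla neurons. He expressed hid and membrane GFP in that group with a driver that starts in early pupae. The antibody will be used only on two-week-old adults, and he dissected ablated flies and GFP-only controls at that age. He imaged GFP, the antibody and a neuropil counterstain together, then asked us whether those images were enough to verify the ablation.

Most people would first compare adult GFP between the two genotypes, and here that is sufficient.

The comparison falls short when neurons must be absent during a developmental event. Removal by hid can take days in the pupal brain, so a driver that leaves almost nothing in adults may leave around half the membrane signal two days after onset. Such experiments require measurements during the event itself.

His cells need to be absent only when the tissue is fixed, and he measures GFP in that very tissue. The speed of their earlier removal has no bearing on the antibody test.

He should proceed as planned. In a matched region and depth, he should divide mean GFP by mean counterstain to obtain R for each brain. Loss is then 1 − mean R(ablated) / mean R(control). If loss is nearly complete and the neuropil is intact, he can compare the antibody channels. Staining that disappears with the neurons supports specificity for those cells. We see no reason to request pupal dissections.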